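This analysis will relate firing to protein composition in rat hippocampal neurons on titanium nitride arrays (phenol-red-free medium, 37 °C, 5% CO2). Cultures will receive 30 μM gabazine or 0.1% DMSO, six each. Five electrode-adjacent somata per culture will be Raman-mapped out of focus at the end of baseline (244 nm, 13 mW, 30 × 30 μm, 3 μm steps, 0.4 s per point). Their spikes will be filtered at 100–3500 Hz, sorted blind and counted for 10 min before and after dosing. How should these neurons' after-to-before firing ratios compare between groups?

The 244 nm excitation is deep ultraviolet, which nucleic acids and proteins absorb strongly, and it reaches the recorded neurons between the two counting periods. Each map contains roughly 100 points, giving 40 s at 13 mW, or about 0.5 J over 900 μm². That is roughly 60,000 J/cm², whereas small fractions of 1 J/cm² at this wavelength kill mammalian cells. Defocusing lowers the peak intensity but delivers much the same energy to the neighbourhood. Even a hundredfold reduction from spreading and absorption by the medium would leave enough to damage membranes and channels acutely.

The mapped neurons are therefore expected to be dead or electrically failing by the time of dosing. Their after-to-before ratios should be near zero in both groups, perhaps following brief injury discharges. Gabazine would normally increase firing and bursting relative to a vehicle ratio near one, but it cannot disinhibit a cell that can no longer spike. Sharing the exposure between groups does not rescue the comparison, and similar ratios will say nothing about gabazine's efficacy. Remaining spikes on those electrodes would probably come from less exposed neighbours, and the spectra would reflect photodamaged protein.

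The protocol will be changed so that both recordings finish before any 244 nm mapping. If live baseline spectra are needed, they will be acquired at a longer wavelength, such as 785 nm, with mapped and unmapped vehicle neurons compared to confirm that firing is preserved.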